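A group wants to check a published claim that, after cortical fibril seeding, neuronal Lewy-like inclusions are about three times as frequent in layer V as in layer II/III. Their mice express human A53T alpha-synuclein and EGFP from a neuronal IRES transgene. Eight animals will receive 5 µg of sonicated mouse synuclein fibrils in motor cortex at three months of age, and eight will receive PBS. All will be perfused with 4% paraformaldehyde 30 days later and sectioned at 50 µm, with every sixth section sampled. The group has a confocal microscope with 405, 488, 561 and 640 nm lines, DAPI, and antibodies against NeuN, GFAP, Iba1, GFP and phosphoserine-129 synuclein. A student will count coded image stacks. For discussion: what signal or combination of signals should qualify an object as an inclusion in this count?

EGFP is the most convenient signal, but an IRES makes it a separate protein from synuclein. It reports transgene expression and has no particular reason to enter aggregates, so green puncta cannot define inclusions, with or without GFP antibody. Requiring a green host cell would also exclude neurons in which endogenous mouse synuclein has been seeded.

Phosphoserine-129 is the appropriate marker, since Lewy-like aggregates are heavily phosphorylated. The inoculum is present only in seeded animals and could conceivably be mistaken for pathology, but recombinant fibrils are normally unphosphorylated. Material taken up by glia responding to the fibrils is largely excluded by requiring a position inside a NeuN-positive soma in three dimensions. That also removes most axonal cross-reactivity, so GFAP and Iba1 need not occupy a channel.

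The comparison between layers is more vulnerable. Overexpressed soluble synuclein can itself be phosphorylated, and a neuronal transgene need not be equally active at all depths. If large layer V neurons express more, a simple intensity threshold could produce an apparent excess without any aggregation. That is a risk and not an established property of these mice, but it means that shape must count as well as brightness. The PBS animals share the transgene and the injection, so they show what unseeded staining looks like in each layer. Differences in neuronal density are handled by expressing counts per neuron.

An inclusion should therefore be a compact or filamentous phosphoserine-129-positive body in the cytoplasm of a NeuN-positive neuron, spanning consecutive optical planes and clearly brighter than the surrounding cytoplasm. Diffuse or purely nuclear staining does not qualify. DAPI takes 405 nm, EGFP occupies 488 without being a criterion, NeuN takes 561 and phosphoserine-129 takes 640. Size and contrast cutoffs should be fixed before the coded count, so that they reject diffuse staining in both layers of PBS sections. Confidence in this definition is high, although it establishes Lewy-like appearance and not fibrillar structure.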